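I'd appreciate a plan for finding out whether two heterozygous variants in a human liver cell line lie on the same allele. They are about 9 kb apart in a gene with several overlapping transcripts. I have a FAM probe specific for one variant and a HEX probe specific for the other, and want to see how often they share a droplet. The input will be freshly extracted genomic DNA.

Partition the sample directly in an ordinary DNA multiplex mix. Co-occupancy needs extra care when the template is RNA, because one-step and two-step workflows can both make connected regions appear separate. That behavior varies between laboratories and calls for a check with RNA of known integrity. Your template is genomic DNA, so neither reverse transcription nor the one-step mix is involved, and the gene's transcripts don't matter.

1. Extract high-molecular-weight DNA gently. Use wide-bore tips and avoid vortexing or repeated freezing. This matters most, since only molecules spanning both sites reveal phase.
2. Omit restriction digestion, or choose an enzyme that cuts neither within nor between the amplicons.
3. Confirm that each probe distinguishes its variant from the reference allele at your annealing temperature.
4. Combine DNA, both assays and supermix according to the manufacturer's instructions. Load lightly enough that most droplets are negative, and run replicate wells with a no-template control.
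5. Generate droplets, cycle and read them. Record the total N, the double negatives E, the FAM-only droplets F and the HEX-only droplets H.
6. Calculate linked copies per droplet as ln[N × E / ((E + F) × (E + H))]. This removes double positives expected by chance. Divide by the mean copies per droplet of the two targets to obtain the linked fraction.
7. Digest a separate aliquot with an enzyme that cuts between the sites. Real linkage should fall to about zero.
8. Run the alternative pairing, with the first variant's probe and a probe for the reference allele at the second site.

Some shearing is normal, so the linked pairing need not reach 100%. If the two variants show linkage that digestion removes, call them on the same allele. If the first variant instead links to the second site's reference allele, call them on opposite alleles.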